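A dish of motionless liver flukes is easily mistaken for a dish of dead ones. Some drugs merely paralyse, leaving membranes and enzymes intact for days, so killing is overestimated unless a separate viability stain confirms it.

Weeks-old A549 lung cultures invite a similar mistake. They cease dividing, accumulate lipid and express a surfactant protein, suggesting maturity. Their actual secretion is poor, probably from the stress of crowding. In each case, something that accompanies success also occurs without it.

**Worked case**

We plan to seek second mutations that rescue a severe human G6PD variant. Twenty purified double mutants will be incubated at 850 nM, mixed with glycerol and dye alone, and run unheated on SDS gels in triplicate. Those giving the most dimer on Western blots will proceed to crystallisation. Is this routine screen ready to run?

Rescue is being defined by a sign that failures may share, and such definitions produce false successes. Dimer stands where stillness and stored lipid stood, with restored catalysis as the unmeasured outcome. The screen could send wholly unrescued proteins to crystallisation and reject the repaired ones.

Its scoring must therefore change. Under these conditions, functional G6PD is only about 30% dimer, the rest dissociating. Severe variants with impaired structural NADP+ binding can resist dissociation and form a slower band, probably a distorted dimer. True rescue might well reduce the dimer signal.

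Put wild type and the parent variant on every gel. Calculate each of the three dimer bands as a fraction of their sum plus monomer, and treat persistent excess top band as a continuing defect. This pattern has not held in every laboratory, so verify it in those controls. Shortlist mutants that return towards wild type, and require recovered activity before crystallising them.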